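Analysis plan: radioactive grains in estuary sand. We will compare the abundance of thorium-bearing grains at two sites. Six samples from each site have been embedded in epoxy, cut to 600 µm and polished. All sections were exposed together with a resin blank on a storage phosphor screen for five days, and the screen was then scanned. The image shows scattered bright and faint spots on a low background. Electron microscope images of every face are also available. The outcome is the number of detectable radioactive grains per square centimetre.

Spots will be counted directly from the accumulated image. Sections this thick would need extra screening in a high-voltage gas detector, where surface air pockets and dust can create false hotspots, probably through charge buildup and discharge. There, each spot's counts must be plotted against time to see whether they are steady. Our sections were exposed on a phosphor screen, which applies no voltage to the sample, so that cause is absent and ordinary counting is appropriate.

1. We will align the scan with the electron microscope images, outline each section and measure its area.

2. We will measure the mean and standard deviation of the background over the blank and over spot-free sand, since the sand may contribute a diffuse signal.

3. With site labels hidden, we will fix a detection threshold and minimum spot size. We will start at three standard deviations above the local background mean and check that the settings rarely flag anything on the blank.

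4. We will apply the same rule to every section and count each distinct spot once. Faint spots that meet the rule will be included, and overlapping spots that cannot be separated will be listed as unresolved.

5. We will examine a selection of bright and faint spots by elemental mapping to check that the grains contain thorium.

6. We will divide each count by its section's area and report the difference between site means with a 95% confidence interval, treating each sand sample as one replicate.

7. We will repeat the calculation with somewhat higher and lower thresholds to show whether the conclusion depends on that choice.

The report will state section thickness, exposure time and detection settings. Counts will be described as detectable grains, because weak or deeply buried sources can be missed.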